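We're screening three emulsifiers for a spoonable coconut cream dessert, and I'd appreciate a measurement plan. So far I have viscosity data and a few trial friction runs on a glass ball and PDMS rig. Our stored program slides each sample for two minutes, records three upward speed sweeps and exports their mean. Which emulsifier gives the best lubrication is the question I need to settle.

Remove the two-minute slide and export every sweep individually. Shearing may turn droplets into a slippery fat layer, making your weakest emulsifier look like the best lubricant.

Give each replicate a new portion and the same resting time. For each dessert, average only the opening sweeps, speed by speed, and rank those curves. Keep separate averages of sweeps two and three, where a lower, narrower friction peak suggests poorer shear stability. This behaviour is inferred mainly from model cheese spreads, so verify it by imaging your dessert before and after sliding.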